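Over a quarter of hospital deaths from heart attack occur on the day of arrival. A country that bills emergency department deaths as outpatient visits drops many of these from its inpatient statistics. Few patients go missing, but they are so unlike the rest that mortality looks noticeably better.

In seawater sampling, a cartridge intended to stop large organisms can also hold back bacteria-sized cells, probably inside its fibrous wall. The collected sample then understates their numbers. Both measurements are made after a gate whose losses depend on the very thing being studied.

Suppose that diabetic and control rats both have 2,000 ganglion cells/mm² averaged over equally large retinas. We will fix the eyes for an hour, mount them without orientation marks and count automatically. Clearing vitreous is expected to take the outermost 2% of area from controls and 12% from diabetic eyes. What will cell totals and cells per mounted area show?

Dissection is the gate here. Totals will fall short, as in the seawater, while the average will shift, as in the hospital records, because the excluded part is unusual. The retinal edge carries only about 500 cells/mm². Control density becomes (2,000 − 0.02 × 500)/0.98, or about 2,030, and diabetic density becomes (2,000 − 0.12 × 500)/0.88, or about 2,200. Meanwhile the totals drop by 0.5% and 3%. Diabetes will seem both to crowd the cells and to kill a few, although it has done neither.

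Flawless counting cannot correct for unequal removal of the cell-poor periphery; the boundary of the measurement must be made the same for all. Without orientation marks, locate each optic disc and find the greatest radius that survives in every mount of both groups. Count within that circle, divide by its tissue area excluding relief cuts, and compare one value per animal. Present the whole-mount densities alongside, and state that the outer retina was not assessed.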